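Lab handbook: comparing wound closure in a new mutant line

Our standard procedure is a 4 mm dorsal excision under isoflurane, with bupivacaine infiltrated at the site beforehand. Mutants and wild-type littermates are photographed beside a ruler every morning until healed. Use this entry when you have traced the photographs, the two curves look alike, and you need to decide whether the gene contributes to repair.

1. **Record the result as unresolved under bupivacaine.** The drug can delay healing for days and erase a real gap, even with both genotypes dosed and closure day unchanged.
2. **Repeat, randomising both genotypes concurrently to saline or bupivacaine.** Extra drugged mice cannot remove the bias. Evidence is limited and varies between labs, so check your line directly.
3. **Give every arm alternative analgesia agreed with the vet.** Saline controls need pain relief, although systemic drugs may also alter healing.
4. **Score days 0–5 separately, because wounds catch up.** Calculate f(t) = area/day 0 area, then sum [f(t) + f(t+1)]/2 across daily intervals for each mouse.
5. **Subtract the mutant-minus-wild-type gap under drug from that under saline.** Size groups for this contrast from pilot variance, and report its confidence interval. Slower wild types and a narrower gap indicate masking.
6. **Check expression, try another strain and rescue any deficit.** Background can change the phenotype, and rescue ties it to the gene.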